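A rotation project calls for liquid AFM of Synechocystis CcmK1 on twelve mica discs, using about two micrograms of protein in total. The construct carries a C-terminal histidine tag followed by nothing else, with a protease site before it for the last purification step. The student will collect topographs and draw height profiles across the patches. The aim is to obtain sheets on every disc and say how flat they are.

Work backward from the profile. It requires a layer that stays under the probe, which requires attachment to negatively charged mica. The cationic tag helps provide that attachment. Tagged CcmK1 assembles into dished mosaics at low load, whereas cleaved CcmK1 needs magnesium and about eight times as much protein, and produces flat sheets. Twelve discs at that load would exceed the budget.

So skip the protease. Give each disc 50–100 ng in 2 μL of magnesium-free 10 mM phosphate with 300 mM NaCl. Choose pH 6.5, as histidine-tagged protein deposits better below 7. Allow 15–30 minutes, omit glutaraldehyde, and draw profiles from single scans. Expect dishes around 30 nm across with 1–2 nm rims.

Why should the shapes differ? A tether might let a naturally curved sheet bend, while direct adhesion pulls it flat. Alternatively, the tag might help bend a naturally flat sheet. Neither account is established, since tag, magnesium and load all differ between the recipes. The economical preparation is the same under either account. Keep the tag, and report the profiles as those of tagged CcmK1 on mica.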